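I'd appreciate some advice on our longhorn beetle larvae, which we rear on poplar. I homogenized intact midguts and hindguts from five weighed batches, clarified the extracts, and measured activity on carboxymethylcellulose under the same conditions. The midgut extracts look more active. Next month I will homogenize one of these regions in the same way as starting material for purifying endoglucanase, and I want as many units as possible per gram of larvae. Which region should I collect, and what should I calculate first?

Collect whichever region gives the most total activity in the extracts you already have.

There would be a difficulty if you were asking where the larva digests its poplar. Enzymes in midgut tissue probably never touch wood enclosed by the peritrophic membrane, so that question requires assaying contents apart from walls. Your goal, however, is purification from a homogenate. Enzyme released from tissue goes onto the column along with enzyme from the lumen, and intact segments measure exactly the material you will use.

First subtract extract and substrate blanks, and make sure the readings are proportional to incubation time and amount of extract. Then calculate units per gram as µmol reducing sugar per minute, times extract volume over assayed volume, divided by batch mass. The volume term matters because a concentrated extract can still contain fewer units overall.

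Compare the regions within each of the five batches. If the midgut remains ahead, collect midguts. Divide the units you need by units per gram to estimate the mass of larvae required, allowing extra for purification losses.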